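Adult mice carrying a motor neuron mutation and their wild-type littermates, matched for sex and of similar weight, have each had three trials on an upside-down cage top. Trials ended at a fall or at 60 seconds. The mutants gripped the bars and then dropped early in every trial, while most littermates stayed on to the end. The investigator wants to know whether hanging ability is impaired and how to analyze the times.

A hang time records how long an animal supports its weight by any means available. It therefore depends on the animal's capacity, on the effort its posture demands and on when the observer stops the clock.

Call the time at which a mouse would fall T. The recorded value is Y = min(T, 60). Weakness shortens T, but on a grid a mouse may lengthen it again by resting motionless with its hind paws hooked and its tail around a bar. If that carries T past 60, weak and healthy mice get the same Y. This is why matching times call for scoring posture and testing on a thin rod, which offers fewer holds.

Here the mutants fall early. Neither posture nor the time limit has hidden their deficit, so the cage-top data answer the question and a rod test is unnecessary. The ordinary analysis follows from the definition of Y.

1. Enter each trial's time and whether it ended in a fall. A mouse still hanging at 60 seconds is right-censored, because we know only that T exceeds 60.
2. Keep the three trials separate, so that each mouse contributes one observation to each comparison.
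3. Plot a Kaplan-Meier curve for each genotype. Starting from 1, multiply the fraction still hanging by (1 − d/n) at each fall time, where d mice fall out of the n hanging just beforehand.
4. Compare genotypes with a log-rank test on each trial. To allow for three tests, multiply each p value by three, capping it at 1.
5. Report group sizes, the fraction completing the minute and median times. Where more than half never fell, give the median as over 60 seconds.

Consistently shorter times support the conclusion that hanging ability is impaired. Because hanging also requires coordination, they do not isolate a loss of muscle force.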